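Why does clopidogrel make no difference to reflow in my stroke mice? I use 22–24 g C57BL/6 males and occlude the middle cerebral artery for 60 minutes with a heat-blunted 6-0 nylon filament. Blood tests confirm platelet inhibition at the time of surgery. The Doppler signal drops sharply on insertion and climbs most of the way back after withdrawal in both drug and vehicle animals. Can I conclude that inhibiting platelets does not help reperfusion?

You cannot conclude that yet, because your controls have almost nothing to rescue. Bare nylon produces a largely mechanical blockage. When flow rebounds to around 85% by itself, even full restoration gains only about 15 points.

Try collagen-coated filaments, which are meant to provoke thrombosis that remains after withdrawal. Do all heating, marking and disinfecting first to protect the collagen. Then repeatedly dip the insertion end in 1 mg/ml fibrillar collagen, the aggregometry reagent, and air-dry. Gelatin may not work equivalently. Aim for about 5 µg per filament, checked by weighing a dry batch before and after. Control recovery may fall to roughly 35%, giving you about four times the room for improvement.

These figures are provisional, and clopidogrel's effect in this model is not established. Run vehicle mice with coated and bare tips of matching diameter, without heparin, and check that the coated group's deficit persists for an hour after withdrawal. Then retest the drug. Keep poorly reperfusing mice unless occlusion failed or a vessel was perforated, and check any benefit against swelling-corrected infarcts and neurological scores at 48 hours.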